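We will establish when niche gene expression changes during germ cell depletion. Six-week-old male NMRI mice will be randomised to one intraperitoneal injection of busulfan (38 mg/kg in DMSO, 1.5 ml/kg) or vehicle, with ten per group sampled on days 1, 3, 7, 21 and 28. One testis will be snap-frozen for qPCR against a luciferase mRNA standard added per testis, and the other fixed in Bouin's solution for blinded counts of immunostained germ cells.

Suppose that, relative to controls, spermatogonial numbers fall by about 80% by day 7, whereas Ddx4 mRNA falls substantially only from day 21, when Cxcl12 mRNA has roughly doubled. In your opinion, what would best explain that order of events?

My first question is what separates treated testes from controls besides busulfan. DMSO could be toxic, but 1.5 ml/kg is roughly 50 µl per mouse, given once and rapidly diluted in body water. Both groups receive it. To explain an 80% difference, it would need a powerful interaction with busulfan, which is implausible when busulfan alone readily kills spermatogonia at this dose.

Next I wonder about shrinkage. Losing germ cells enriches somatic transcripts per microgram of RNA, which could easily mimic a doubling. However, the luciferase is added per testis, so it is enriched by the same factor and shares downstream losses. That error really does cancel, leaving Cxcl12 mRNA per testis.

Why, then, would Ddx4 lag? Spermatogonia contribute little of it, since most comes from the far more numerous spermatocytes and round spermatids. These largely survive busulfan and continue maturing, but are not replaced. Mouse meiosis takes about two weeks, so the gap should have spread through the spermatocytes and be reaching round spermatids by day 21.

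I think maturation depletion best explains the order: spermatogonia die in the first week, and Ddx4 falls when their descendants fail to appear. The Cxcl12 rise is a real increase per testis, most likely a somatic, probably Sertoli cell, response to losing those later germ cells, although timing alone cannot exclude a delayed response to spermatogonial loss. Both transcript changes develop between days 7 and 21, and this schedule cannot say which comes first.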